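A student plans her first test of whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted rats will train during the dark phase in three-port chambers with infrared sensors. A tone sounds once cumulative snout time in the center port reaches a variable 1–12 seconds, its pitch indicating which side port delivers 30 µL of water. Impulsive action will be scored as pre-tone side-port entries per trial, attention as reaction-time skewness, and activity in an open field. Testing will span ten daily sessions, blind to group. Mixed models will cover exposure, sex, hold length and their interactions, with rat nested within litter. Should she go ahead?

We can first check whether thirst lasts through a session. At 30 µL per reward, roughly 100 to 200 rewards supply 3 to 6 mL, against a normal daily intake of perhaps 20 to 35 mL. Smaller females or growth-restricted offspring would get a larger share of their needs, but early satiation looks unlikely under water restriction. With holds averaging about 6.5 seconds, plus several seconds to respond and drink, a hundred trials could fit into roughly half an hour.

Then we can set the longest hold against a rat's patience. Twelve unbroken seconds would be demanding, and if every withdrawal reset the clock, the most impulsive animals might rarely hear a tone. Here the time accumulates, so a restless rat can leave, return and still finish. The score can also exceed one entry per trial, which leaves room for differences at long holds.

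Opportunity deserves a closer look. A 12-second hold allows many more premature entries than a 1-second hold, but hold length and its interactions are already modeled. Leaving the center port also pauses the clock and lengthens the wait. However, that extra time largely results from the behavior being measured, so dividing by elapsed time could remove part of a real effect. Counting per trial is fine, then, but we should ask what that restless rat actually scores. Suppose it pulls out four times during a ten-second hold, turning back three times and reaching a side port once. We record one event, exactly as for a rat that left only once. Each aborted departure is plausibly a response started too early and then canceled. Because it takes little effort and loses no accumulated time, we can expect such departures to be commoner than full visits.

If exposure mainly increases the tendency to start a response, and rats still catch themselves most of the time, side entries might barely move. She could then report no effect while leaving most of the premature behavior uncounted, particularly at long holds, where restraint is most taxed. Skewness would not fill the gap, since it describes responses after the tone, and the open field only checks general activity.

She should go ahead only after adding pre-tone withdrawals that return to the center as a main outcome alongside side entries. The center sensor can supply the timestamps, with a flicker cutoff chosen blind to group, and both measures should be compared at short and long holds, split beforehand at about four seconds.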